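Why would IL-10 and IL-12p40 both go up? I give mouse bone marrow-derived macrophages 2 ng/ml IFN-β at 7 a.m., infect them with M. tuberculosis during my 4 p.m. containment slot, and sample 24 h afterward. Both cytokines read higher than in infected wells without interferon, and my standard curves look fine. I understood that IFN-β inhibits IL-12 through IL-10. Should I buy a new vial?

Add wells that receive IFN-β at the moment of infection, and run them beside your current ones using the same vial. Your routine is a nine-hour pretreatment. Exposure 8–12 h ahead can raise p40 and, to a lesser degree, TNF-α, whereas addition at infection lowers both. IL-10 goes up either way, so it cannot tell you where p40 will go.

Infect and harvest everything together, with the same washing throughout. For each schedule, divide treated p40 by p40 from matched infected wells without IFN-β. Expect around a third for simultaneous addition and more than one for your usual schedule. If simultaneous addition fails to suppress, check the reagent and assay before claiming a reversal.

To locate the switch, extend this to leads of 12, 8, 4, 2 and 0 h, measuring TNF-α, IL-10 and IL-1β too. Repeat independently, since the effect rests on little evidence and its mechanism is unsettled.

Receptor-deficient cells cannot replace this comparison. They test endogenous interferon and, without added IFN-γ, actually make less p40.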